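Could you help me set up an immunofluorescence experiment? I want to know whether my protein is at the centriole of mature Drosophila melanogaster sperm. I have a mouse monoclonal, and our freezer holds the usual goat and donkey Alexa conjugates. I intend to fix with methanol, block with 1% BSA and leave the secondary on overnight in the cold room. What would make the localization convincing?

Before anything else, get an anti-mouse secondary that is an alpaca VHH nanobody or a chicken IgY. With your protocol, most goat and donkey IgG conjugates produce a spot at the base of the mature sperm nucleus all by themselves, just where you hope to see your protein. VHH and IgY avoid that background.

Then prepare four slides in parallel and photograph them at the same settings. Give the first your monoclonal and the new secondary, the second only the secondary, the third no antibody, and the fourth matched nonimmune mouse IgG and the secondary.

A spot on the second slide that is missing from the third exposes secondary binding. The fourth addresses the separate question of whether your primary is specific.

Read every control on mature sperm, because spermatocytes and early spermatids can look clean with an offending reagent. Overlap with Poc1B-GFP is no substitute, as the false spot partly overlaps it too. Base your claim on a spot that appears on the first slide alone.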